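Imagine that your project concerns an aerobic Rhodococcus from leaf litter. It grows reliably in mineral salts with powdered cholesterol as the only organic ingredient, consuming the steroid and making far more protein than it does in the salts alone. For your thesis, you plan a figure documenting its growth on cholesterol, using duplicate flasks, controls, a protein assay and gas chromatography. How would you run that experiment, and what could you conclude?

With an actinobacterium and cholesterol, you may be thinking about carriers. Some of these organisms do metabolize the steroid only with tyloxapol, or only with methyl-β-cyclodextrin. That matters when a culture does nothing and you are tempted to call it a nondegrader. Then you try it without a carrier and with each one, and after that with extra organic substrate.

But look at what our organism lives on. It already grows on the powder in plain salts. There is no negative result to question, and one working condition is enough for this strain on this steroid. So we do the ordinary experiment.

First, make up your usual medium with, say, 1 mM cholesterol, and inoculate two flasks for each harvest time. Beside them, put inoculated flasks without cholesterol. These tell you how much protein comes from the inoculum and anything carried over with it. Add uninoculated flasks with cholesterol, which tell you how much steroid you recover when no cells are at work. Incubate them all together.

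Next, measure protein at the start and at harvest. For the chromatography, extract the whole culture. Cholesterol forms clumps and clings to cells, and you want all of that counted. Look for metabolites in the same extracts.

Then make two comparisons. Has cholesterol clearly fallen relative to the uninoculated flasks? Has protein clearly risen relative to the flasks without it? When both hold in your replicates, you have documented growth on cholesterol, since you supplied no other organic food.

Would two more sets of flasks with carriers change that conclusion? They would not. Whether the strain did better or worse in them, it would still have grown on cholesterol in your medium. Testosterone would be a separate question, but you aren't asking it. Run the single condition as planned, and put the recipe in the figure legend.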